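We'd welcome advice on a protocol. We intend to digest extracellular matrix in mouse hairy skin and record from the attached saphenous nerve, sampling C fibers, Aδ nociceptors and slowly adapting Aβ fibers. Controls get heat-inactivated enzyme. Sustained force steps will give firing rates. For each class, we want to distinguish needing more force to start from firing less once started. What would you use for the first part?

You are dividing one effect between two explanations, each with its own measurement. If one measurement is much blunter, the effect tends to be credited to whatever the sharper one measures, and the choice of instruments decides the biology.

Your firing rates will be the sharp measurement. Von Frey filaments, the conventional partner, would be the blunt one, since they tell you only which of several widely spaced forces first works. Digestion could make a class appreciably harder to excite without moving its median filament, and you would put all the lost spikes down to gain.

Because an unmoved filament median wouldn't show an intact threshold, I would use a feedback-controlled probe to raise force continuously and read it at the first evoked spike. The case for its greater sensitivity is indirect, but it does avoid the rounding. Begin at 0 to 100 mN over 10 seconds on the most sensitive spot. Your Aβ fibers may fire almost at once, so pilot a slower ramp for them, then match rate and tip between enzyme and control. Give a threshold ratio and confidence interval for each class, and reserve "selectively suprathreshold" for classes whose interval rules out a meaningful shift.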